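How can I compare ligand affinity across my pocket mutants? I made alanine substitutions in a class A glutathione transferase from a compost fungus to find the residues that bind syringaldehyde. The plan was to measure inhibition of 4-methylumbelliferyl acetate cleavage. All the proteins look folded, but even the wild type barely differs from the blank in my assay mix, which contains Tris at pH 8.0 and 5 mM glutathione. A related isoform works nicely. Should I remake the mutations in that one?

First rerun your proteins without glutathione, alongside the current mix. Fungal class A enzymes can cleave this ester slowly by themselves, and glutathione accelerates certain isoforms while making others look dead. Your working relative therefore says little about what this one needs.

Follow 2 µM protein with 200 µM substrate for an hour. Score each mix independently against its own no-enzyme blank, and include a mock purification to catch contaminating esterase. If glutathione-free activity appears, keep your mutants and compare their Ki values for syringaldehyde in that reaction.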